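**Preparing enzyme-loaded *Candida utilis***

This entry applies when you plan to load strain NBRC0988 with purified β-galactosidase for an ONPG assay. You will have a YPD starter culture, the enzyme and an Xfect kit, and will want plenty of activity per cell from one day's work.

1. Keep the walls, since spheroplasts acquire similar total activity.
2. Harvest below OD600 1 into salt-free 10 mM MES, pH 6.0. This gives about 2.5 times the standard PBS total.
3. Premix 4 µg enzyme with Xfect (30 minutes, room temperature) to form complexes, then expose cells (one hour, 30°C).
4. Wash, trypsinize (1%, 5 minutes, 37°C) and rewash before lysis, because totals include surface enzyme.
5. If activity above a no-Xfect control is inadequate, compare equally many trypsinized spheroplasts and intact cells, transfected in identical osmotically supported buffer. Switch if spheroplasts clearly win. Otherwise, stay with intact cells.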